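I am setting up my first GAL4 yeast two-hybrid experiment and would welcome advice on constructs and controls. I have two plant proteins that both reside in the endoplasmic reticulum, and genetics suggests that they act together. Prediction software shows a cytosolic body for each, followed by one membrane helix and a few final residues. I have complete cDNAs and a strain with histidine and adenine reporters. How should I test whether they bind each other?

Build the experiment around the uncut proteins. People often remove membrane helices because GAL4 works in the nucleus. With tail-anchored proteins, that can produce a complete false negative, as the discarded region may be where they bind or what brings them into position. Anchored fusions can report selectively, possibly by reaching the inner nuclear membrane, though the route is unknown.

1. Check that each protein has just one helix, within about 40 residues of its end. This advice does not cover multipass proteins or luminal binding domains.
2. Clone each entire reading frame with its stop codon, omitting only a cleavable signal peptide if there is one. Attach the DNA-binding domain or activation domain at the N-terminus, giving four primary constructs.
3. Prepare four more that terminate right before the helix. These measure anchor dependence and serve as a backup.
4. Combine full with full, full with short, short with full and short with short, in both bait and prey arrangements. Score both reporters, treating adenine as the tougher test, and check expression by immunoblot.
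5. Run empty vectors, an unrelated tail-anchored ER protein and, if possible, a close relative of one partner. Soluble controls cannot tell you whether helices associate indiscriminately.
6. To locate the binding region, delete progressively from the amino end, leaving the anchor. Repeat the controls, because shortened proteins may lose selectivity.

When the short pair grows, the cytosolic domains are enough. When only anchored pairs grow, despite expressed deletions and with silent controls, the signal depends on the anchor region, through either contact or localization. Suspect stickiness if the unrelated protein also scores. If all plates are empty, use split-ubiquitin or a plant assay before ruling out binding.

Finally, verify positives by co-localization and reciprocal co-immunoprecipitation, comparing N-terminally tagged proteins with and without anchors. The evidence rests mostly on one protein family and low-copy vectors, so no general success rate is known.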